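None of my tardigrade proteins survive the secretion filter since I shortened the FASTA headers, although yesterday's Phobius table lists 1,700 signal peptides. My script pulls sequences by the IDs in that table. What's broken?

Most likely the IDs no longer match. Yesterday's Phobius table still holds the old names, so your script looks for them in the renamed FASTA and finds nothing. The predictions remain valid as long as the sequences haven't changed.

Compare `head -5 phobius.txt` with `grep '>' proteins.fa | head -5`, using your filenames. Most parsers take everything before the first space as the ID, so dropping a description is usually harmless, but removing a prefix or a suffix such as .p1 breaks the lookup.

If they differ, the quickest fix is to run the filter on the original FASTA and shorten the headers afterwards. Alternatively, apply the same renaming rule to the table's first column. If you replaced the names with serial numbers, pair the old and new headers to make a lookup table, provided the sequence order and count are unchanged.

If the IDs look identical, inspect both files with `cat -vet`. Editing may have introduced Windows line endings, shown as ^M, or trailing spaces, which you can remove with dos2unix or by stripping whitespace in the script. Also run `grep -c '^>'` on the old and new FASTA files. A lower count means the edit removed the > characters or merged records, and you should redo it from the original.

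Before trusting the result, run `grep '^>' proteins.fa | cut -d' ' -f1 | sort | uniq -d`. Any output means that shortening gave several proteins the same name, which happens easily with isoforms and can silently retrieve the wrong sequence.

If the original is gone and the names can't be mapped, give the proteins unique IDs and rerun Phobius. You should recover about 1,700 sequences before any transmembrane filtering. Have the script stop with an error on missing IDs, so that the next mismatch is obvious.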